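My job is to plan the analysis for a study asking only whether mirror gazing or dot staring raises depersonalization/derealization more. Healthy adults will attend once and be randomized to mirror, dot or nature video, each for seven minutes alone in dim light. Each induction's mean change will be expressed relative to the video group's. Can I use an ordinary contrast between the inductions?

Carryover would be most people's concern, but nobody attends twice.

What catches my eye is the subtraction of a baseline that may do something itself. An active reference makes everything measured against it look weaker. Watching nature footage alone in dim light does raise detachment in people with average or high trait dissociation, so both inductions may well look smaller than they are.

That would matter if I were asking whether either works, or by how much. I only need their difference, and (mirror − video) − (dot − video) is simply mirror − dot. Whatever the video does cancels exactly. I'll leave the design alone, contrast the two inductions' changes directly, and report that difference with its confidence interval.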